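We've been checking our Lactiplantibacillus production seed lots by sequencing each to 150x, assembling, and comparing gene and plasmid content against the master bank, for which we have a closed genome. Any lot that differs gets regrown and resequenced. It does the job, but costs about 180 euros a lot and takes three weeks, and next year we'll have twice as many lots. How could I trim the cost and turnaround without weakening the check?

I'd drop to about 50x and map reads to your closed master genome instead of assembling. That is ample for detecting deletions, plasmid loss and fixed mutations. It also avoids needless regrowth when assembly leaves gaps or drops a whole plasmid that is still in the reads.

1. Validate this by downsampling old lots, including every failure, and checking that real differences are still caught. First map the full reads from any lot that failed for a missing plasmid, since normal coverage across it means the assembly was at fault.
2. Automate the comparison with Snippy or breseq, plus depth across each gene and plasmid. Plasmid depth relative to the chromosome can reveal substantial partial loss, provided growth and extraction are standardised. Screen unmapped reads for contaminants or gained DNA.
3. Get quotes for about 600,000 read pairs per lot at 2x150, with a guaranteed turnaround. Library preparation and queueing probably dominate, so negotiating on next year's volume may save more than reducing depth.
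4. Confirm flagged differences by PCR or qPCR on the retained sample, starting the regrowth in parallel.

If time matters most, in-house nanopore sequencing with rapid barcoding takes two or three days, and is economical at around 12 to 24 lots per run. For smaller batches, a commercial nanopore service often delivers within a week. Run either alongside your current method for about ten lots first.

The one sacrifice at 50x is sensitivity to minority variants, so keep 150x wherever your specification requires detecting subpopulations of around 5 to 10%.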